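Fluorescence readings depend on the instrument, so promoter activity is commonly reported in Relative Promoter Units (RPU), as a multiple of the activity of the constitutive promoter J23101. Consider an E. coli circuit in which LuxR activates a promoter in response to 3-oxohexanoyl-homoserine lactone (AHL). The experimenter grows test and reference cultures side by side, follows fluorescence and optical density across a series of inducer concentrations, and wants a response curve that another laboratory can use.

Controls are normally treated exactly like samples, but here the reference must never contain both LuxR and AHL. Together they can repress J23101, modestly between 10 nM and 1 μM and by roughly three quarters near 20 μM. A fractional loss r multiplies RPU by 1/(1 − r), so a matched reference can exaggerate activity fourfold or more. Because the loss varies with dose, the curve also changes shape. Proceed as follows.

1. Build the reference with the test construct's backbone, reporter, ribosome binding site and promoter–reporter junction.
2. Preferably retain the LuxR cassette in the same position. Its burden can roughly halve output from a medium-copy plasmid, although it matters much less at low copy.
3. Add AHL to the test cultures and only solvent to the reference. Where AHL cannot be excluded, leave LuxR out of the reference and determine its burden separately.
4. Subtract backgrounds from fluorescence F and optical density OD, and average S = (dF/dt)/OD across exponential growth.
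5. Compute RPU = S(test at each dose)/S(reference without activated LuxR), keeping one denominator for the whole series.
6. State whether the reference contained LuxR or AHL.

The fully matched culture serves only as a diagnostic. Grow J23101 strains with and without LuxR, each with and without the working AHL dose, and estimate r = 1 − S(with AHL)/S(without AHL) in the LuxR strain. Treat an unaffected promoter, such as PlacIQ, likewise. A decline that needs both components and spares PlacIQ indicates specific repression, whereas a decline in both promoters suggests a global effect. Normal growth excludes neither repression nor burden. Extend the check to J23101, J23102 or J23104 anywhere else in the circuit, including upstream of luxR.

The evidence is confined to TOP10 cells with abundant LuxR and a low-copy red reporter, and the mechanism is unknown. Measure the effect locally instead of applying these rough sizes as corrections.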